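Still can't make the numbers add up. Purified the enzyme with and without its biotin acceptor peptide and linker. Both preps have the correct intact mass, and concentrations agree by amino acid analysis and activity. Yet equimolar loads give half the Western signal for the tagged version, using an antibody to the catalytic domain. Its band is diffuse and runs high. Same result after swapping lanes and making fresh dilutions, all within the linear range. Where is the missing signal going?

Most likely the tag is making the same amount of protein blot less well. Mass, amino acid analysis and activity all say your preps are fine, and even a small acceptor peptide and linker can give a slow, diffuse band that underreports abundance.

If the linker has a protease site, test this by removing the tag. Incubate both undenatured preps with and without protease. For TEV, start at 1:50 by mass, pH 8, 1 mM DTT, for an hour at 30°C, increasing enzyme or time until you get one band near the untagged position with no streptavidin signal. Blot all four together, checking that protease leaves the untagged signal unchanged. If the gap closes, the tag is responsible, and you should compare cleaved samples from then on.

Where the signal goes is less certain. The tag may alter SDS binding, changing how the protein leaves the gel or sticks to the membrane, or reduce antibody access. A diffuse band also loses its edges to a tight box or local background subtraction. Check that now, since it's free, though it may not close the gap: integrate the whole lane profile in your existing images, taking background well away from the smear.

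To locate the loss, run duplicate lanes with about 1 µg of each prep. Coomassie stain one set, and transfer the other onto two stacked membranes, then stain both membranes and the spent gel. Include lanes at your usual load for probing. Alongside, spot twofold dilutions of both denatured preps directly onto nitrocellulose and probe them. Equal dots point to the gel or transfer, while weaker tagged dots with equal protein staining point to antibody recognition.

If tagged protein remains in the gel, transfer wet for longer with 10% methanol and 0.02 to 0.05% SDS. If it reaches the second membrane, use 0.2 µm PVDF, 20% methanol, no SDS and a shorter transfer. If it arrives but washes off during probing, dry the membrane before blocking or fix it in 0.4% formaldehyde for 30 minutes. If recognition is the problem, try a polyclonal or an antibody to a distant epitope.

Should the gap persist, or the tag not be cleavable, you already have the ideal calibrators. Run a standard curve of each purified form on every blot, spiked into blank lysate if your samples are lysates, and read each version against its own curve.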